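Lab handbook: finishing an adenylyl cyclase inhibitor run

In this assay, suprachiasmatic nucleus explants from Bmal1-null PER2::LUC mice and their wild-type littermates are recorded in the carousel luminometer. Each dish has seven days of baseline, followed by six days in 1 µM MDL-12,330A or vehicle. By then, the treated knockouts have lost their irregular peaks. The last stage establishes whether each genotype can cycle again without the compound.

These are clock-deficient explants that have spent days in a cAMP pathway inhibitor. They usually need two washouts to restart, although wild types need only one.

1. Move each insert to a new dish containing 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Seal it and record at 36 °C.
2. Record for three to seven days to cover several of its longest baseline cycles. Keep arrhythmic knockouts, because silence is expected now.
3. **Transfer to fresh medium again and record for at least another week.** This is when most knockouts restart. Extra first-day rinses are an untested substitute.
4. Change wild-type and vehicle dishes identically. Move some treated knockouts into fresh drug both times to test handling alone.
5. Detrend and look for repeated peaks spaced like that explant's baseline, because knockouts lack a stable 24-hour period.
6. Report the fraction recovering after each washout before testing viability or claiming lasting suppression.

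The evidence is limited and the best interval is unknown, so log your timings and outcomes.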